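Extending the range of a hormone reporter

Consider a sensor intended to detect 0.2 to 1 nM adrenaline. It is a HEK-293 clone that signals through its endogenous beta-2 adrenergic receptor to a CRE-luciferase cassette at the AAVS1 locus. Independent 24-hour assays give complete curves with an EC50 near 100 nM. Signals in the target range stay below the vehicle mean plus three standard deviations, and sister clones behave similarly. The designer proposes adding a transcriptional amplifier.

The proposal is reasonable. An EC50 is suspect when the receptor comes from transient co-transfection, which can hide a hundredfold or more of sensitivity, probably through uneven plasmid copy numbers. Such sensors should be retested as stable pools before redesign. Here, however, both components already reside in the genome of a clone, so the shortfall can be taken at face value. Build the amplifier and repeat the dose series beside the parent line. Accept it if 0.2 to 1 nM produces graded responses above its own vehicle mean plus three standard deviations.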